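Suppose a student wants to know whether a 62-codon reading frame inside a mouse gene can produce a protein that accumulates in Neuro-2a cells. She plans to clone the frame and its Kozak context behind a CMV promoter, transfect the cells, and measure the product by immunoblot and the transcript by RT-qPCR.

**1. Would plentiful RNA and a blank blot show that the protein is unstable?**

No. The human SEP53BP1 ORF, cloned this way, gives exactly that pattern in HEK293T cells, yet the same protein becomes detectable when its native leader is restored. Discarding the upstream sequence can be enough to lose the band.

**2. Which construct should she try first?**

She should keep the entire native leader and mutate each upstream AUG, for example to GCG. For SEP53BP1 plasmids, this outperforms intact, shortened and unrelated leaders. The benefit is unproven for other ORFs or in mouse cells, so her experiment needs a direct check.

**3. How should she set up that check?**

She should transfect the AUG-free leader construct, the bare ORF and empty vector in parallel, keeping the two inserts' 3′ ends identical. Measuring both RNA and protein will distinguish a missing transcript from one that yields little product. Any candidate band must vanish when the microprotein's start codon is mutated. She should build the leader version now, before drawing conclusions about stability.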